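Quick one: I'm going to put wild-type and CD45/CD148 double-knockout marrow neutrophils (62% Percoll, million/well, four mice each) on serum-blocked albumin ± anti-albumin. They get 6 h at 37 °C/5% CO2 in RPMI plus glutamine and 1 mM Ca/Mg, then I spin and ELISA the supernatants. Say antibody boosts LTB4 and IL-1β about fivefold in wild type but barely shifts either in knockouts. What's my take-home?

We're making immobilised immune complexes, which engage neutrophil Fcγ receptors. Those signal through Src-family kinases, and CD45 and CD148 remove the kinases' inhibitory phosphate, so losing both should weaken the response.

Could unequal survival give us the same picture? Dead knockouts would stop making mediators, while dying wild-type cells could leak IL-1β, including precursor that an ELISA may detect. But LTB4 is made on demand, beginning within minutes, so leakage cannot readily explain its rise. To erase a fivefold response, we'd need most knockouts to die very early, whereas marrow neutrophils generally survive six hours in culture with modest losses. Each genotype also has its own no-antibody baseline. Death could alter the exact ratios, but it is an unlikely explanation for both responses disappearing.

Assuming the baselines are broadly similar, we conclude that CD45 and CD148, taken together, are needed for normal immune-complex-induced LTB4 and IL-1β release, most plausibly because they enable Fcγ receptor signalling through Src-family kinases. We'd need single knockouts to say whether the two are redundant, and phosphorylation measurements to locate the block.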